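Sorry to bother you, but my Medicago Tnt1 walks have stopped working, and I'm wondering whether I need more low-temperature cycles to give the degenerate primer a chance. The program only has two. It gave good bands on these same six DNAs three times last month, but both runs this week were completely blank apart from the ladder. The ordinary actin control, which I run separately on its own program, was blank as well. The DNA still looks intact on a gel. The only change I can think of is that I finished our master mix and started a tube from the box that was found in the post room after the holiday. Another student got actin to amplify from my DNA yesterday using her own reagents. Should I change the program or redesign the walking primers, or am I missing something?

Your new master mix is almost certainly the problem, probably because it sat warm over the holiday. Leave the program and walking primers alone. Two low-temperature cycles worked three times on these DNAs, and adding more tends to increase background. Actin failing on its own program points to something both reactions share, and your colleague has shown that your DNA amplifies.

One actin run should settle it. Borrow some of her working mix, choose a DNA she amplified, and set up these reactions in your usual cycler, each with a no-template control:

1. Use your suspect mix with your primers and water. I expect this to stay blank.
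2. Use her mix with your primers and water. A band here, with the first reaction blank, confirms that your mix is at fault.
3. Use her mix, primers and water. If only this works, replace your water and make fresh primer dilutions, then retest your mix. If even this fails, repeat it in the cycler she used, and check your block and heated lid.

If the mix is to blame, set aside the whole box, since every tube had the same treatment. Don't try to rescue it with extra mix or cycles, as a partly active tube could pass the actin test and still give poor walks. Send the supplier the lot number and delivery date and ask about a replacement.

Order the same product that worked last month if you can, because a different buffer can change where a degenerate primer anneals and so alter your bands. Run one previously successful DNA through the unchanged walk before doing all six. Start again from genomic DNA, since this week's first-round reactions are unlikely to contain anything useful.

When the new mix arrives, freeze it in small aliquots at -20°C, or as the label directs, and keep one proven aliquot back to compare with the next delivery.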